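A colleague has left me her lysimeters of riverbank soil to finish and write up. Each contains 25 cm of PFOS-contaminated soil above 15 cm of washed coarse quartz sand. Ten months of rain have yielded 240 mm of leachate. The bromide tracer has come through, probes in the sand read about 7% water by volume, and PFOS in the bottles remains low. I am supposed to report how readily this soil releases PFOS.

The 7% reading means that the sand's pores mostly contain air. PFOS collects at air-water interfaces while bromide passes, so low concentrations need not mean low release.

I estimate the drainage needed for breakthrough from D = L(θ + KA). My thickness L is 15 cm and water content θ is 0.07. Borrowing an interfacial area A of 43 cm⁻¹ and a partition coefficient K of 0.15 cm gives 65 mm per centimetre, or nearly 1,000 mm. We have collected a quarter of that. Plausible K values of 0.03–0.6 cm give about 200–3,900 mm, so I need a direct measurement.

I will dismantle one unit and extract its soil and sand separately, keeping the pore water with each. Provided the sand began clean, release equals PFOS in the sand plus PFOS in the leachate. The others can run longer, with bed retention modelled explicitly.

For replacements, I will try stainless mesh on a perforated plate without sand, first checking PFOS against bromide under realistic unsaturated flow.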